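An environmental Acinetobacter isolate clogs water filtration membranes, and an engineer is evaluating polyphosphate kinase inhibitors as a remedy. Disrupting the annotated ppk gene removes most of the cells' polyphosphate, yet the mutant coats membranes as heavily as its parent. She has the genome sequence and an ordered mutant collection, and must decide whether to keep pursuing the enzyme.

Bulk product measurements reveal the main supplier, while a minor paralog may control the phenotype.

1. Does her result exclude the family? No. In A. baumannii, losing PPK1B depletes polyphosphate, but losing PPK1A reduces biofilm.

2. What should she do next? She should find all copies by protein similarity and measure fouling in each mutant, including those with normal polyphosphate. If none differs, she should combine mutations.

3. Will her isolate follow that pattern? It may not. Duplicate PPK1s seem rare and labs report mixed findings, so she must check its genome and mutants.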